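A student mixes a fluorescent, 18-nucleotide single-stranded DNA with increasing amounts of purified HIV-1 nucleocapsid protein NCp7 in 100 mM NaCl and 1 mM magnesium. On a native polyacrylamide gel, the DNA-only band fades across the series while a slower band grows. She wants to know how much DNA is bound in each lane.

**1. When can NCp7 make DNA run faster?**

This happens in agarose with long, dilute single-stranded circles and magnesium. Near saturation, the protein shrinks each loose coil enough to outweigh the added mass and neutralized charge.

**2. Does that apply here?**

No. An 18-nucleotide strand has no large coil to collapse, so the slower band is the complex, as usual.

**3. How should she quantify binding?**

She should subtract background, divide the shifted signal by the sum of shifted and free signals in each lane, and plot that fraction against protein concentration.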